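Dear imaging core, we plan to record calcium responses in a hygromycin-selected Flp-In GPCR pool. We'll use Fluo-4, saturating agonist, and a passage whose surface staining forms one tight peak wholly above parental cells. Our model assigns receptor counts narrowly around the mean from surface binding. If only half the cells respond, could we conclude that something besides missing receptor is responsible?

Applying a population average to individuals can mislead when their spread is unknown, because empty members disappear into the mean. For unexplained reasons, some Flp-In pools cover undetectable to very high expression despite one integration site and shared resistance. An unexamined pool would therefore call for modelling broad mixtures too.

Your staining, however, already describes individual cells at the passage you'll use. A single tight positive peak leaves no room for a receptor-negative half.

So yes, that conclusion would hold. Keep the narrow distribution, centre it on 0.602 × Bmax in fmol/mg × picograms of protein per cell, and run the imaging as planned.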